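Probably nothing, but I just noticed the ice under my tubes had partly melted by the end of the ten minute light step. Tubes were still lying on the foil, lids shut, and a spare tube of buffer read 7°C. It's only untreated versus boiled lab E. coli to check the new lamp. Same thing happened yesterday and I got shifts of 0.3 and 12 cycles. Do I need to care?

No, that's fine. The ice is there to stop the lamp warming the cells enough to damage their membranes, and 7°C is nowhere near that. Assuming yesterday's 0.3 cycles was the untreated sample and 12 was the boiled one, your live cells excluded the dye and the lamp activated it well, with the same melting.

Carry on as you are. Just start each run with fresh, well-packed ice and drain any meltwater, so the tubes stay level and the same distance from the lamp.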